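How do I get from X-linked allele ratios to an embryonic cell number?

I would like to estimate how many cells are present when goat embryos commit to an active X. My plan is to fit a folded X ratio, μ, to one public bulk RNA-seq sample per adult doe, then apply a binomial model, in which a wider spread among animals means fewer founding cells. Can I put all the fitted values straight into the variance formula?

Screen them first, because your answer is sensitive to the extreme values. Public goat data include a small fraction of samples whose alleles are imbalanced on autosomes along with the X. Inactivation doesn't act on autosomes, so μ in those samples can't be treated as a cell fraction. Leaving them in is likely to raise the variance and make your cell count too low.

Pick the two autosomes closest to the X in length. In each doe, call and filter their SNPs exactly as for the X, fold each reference fraction r to max(r, 1 − r), and fit the same model. The great majority should land between 0.50 and 0.60. Exclude a doe when either autosome gives 0.60 or higher, which is a practical boundary though not necessarily the ideal one.

Assuming that N cells choose independently with equal odds, and that later growth preserves the ratio, the variance is 0.25/N. Thus N ≈ 0.25 / mean[(μ − 0.5)²]. Calculate this from the retained does, and report it as approximate, since ratios near balance are poorly resolved.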